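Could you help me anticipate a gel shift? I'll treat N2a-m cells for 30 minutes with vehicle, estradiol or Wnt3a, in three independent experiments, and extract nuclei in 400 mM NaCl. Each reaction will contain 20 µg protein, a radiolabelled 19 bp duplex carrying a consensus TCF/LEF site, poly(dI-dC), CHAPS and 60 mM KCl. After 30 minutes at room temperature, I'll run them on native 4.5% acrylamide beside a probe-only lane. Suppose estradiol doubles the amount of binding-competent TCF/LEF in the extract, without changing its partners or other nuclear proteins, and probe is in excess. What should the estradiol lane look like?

Band position depends on the size, charge and shape of the complex, while intensity depends on how much probe it holds. You have changed only the amount of active protein, so the question is whether anything in the reaction distorts that proportionality.

Poly(dI-dC) is less inert here than usual. TCF/LEF reads the minor groove through its HMG box, and I-C pairs resemble A-T pairs from that side, so the carrier can compete for your protein. It would need to take nearly all of it to erase the band, which is unlikely with a modest amount against a consensus site. Since the carrier is in excess and equal across lanes, it should remove a similar fraction from each and preserve the ratio.

The extract also brings NaCl with it. Making up a quarter of the reaction with extract would add 100 mM on top of your KCl, which could weaken binding, but equalising extraction buffer volumes makes that common to all lanes. CHAPS is mild and has no net charge, the radiolabel adds no meaningful bulk, and a 19 bp duplex should stay annealed at room temperature in this salt.

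With 20 µg of extract, some proteins may bind regardless of sequence, and the probe-only lane won't identify them. The carrier and short probe limit this, and those proteins are unchanged by your premise. They would have to migrate with the real complex and rival its signal to matter much, with equal background turning a twofold rise into 1.5-fold. Separate, unchanged bands are more likely, and unlabelled wild-type and mutant competitors would identify them.

Expect the same TCF/LEF band or bands at the same positions as in the vehicle lane, roughly twice as intense, with no new band or supershift. Free probe should remain strong near the bottom, with little visible depletion, and any nonspecific bands should match the vehicle lane.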